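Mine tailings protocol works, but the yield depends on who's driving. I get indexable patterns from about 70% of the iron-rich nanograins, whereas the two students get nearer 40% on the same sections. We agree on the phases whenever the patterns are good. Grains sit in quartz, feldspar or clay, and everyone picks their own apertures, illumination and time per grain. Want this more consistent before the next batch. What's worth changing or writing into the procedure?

Standardise illumination and apertures first, since the students are probably collecting too much host signal. Grain choice, tilting and beam damage come next.

1. Save your settings as a preset. Nanobeam with a 10 to 20 nm probe and convergence below 1 mrad is a reasonable start.
2. Choose grains in thin areas and reset eucentric height each time.
3. Tilt the host away from strong diffraction and record a host-only pattern alongside.
4. Search with a spread beam and diffract before EDS, especially in clay.
5. For quartz hosts only, take images and any valence measurements, then illuminate moderately until the quartz spots fade. At 200 to 300 kV, quartz can amorphise before iron minerals, removing double diffraction too. Check on spare grains that each mineral's spots stay unchanged.
6. Allow three tilts or five minutes per grain, with example patterns defining a pass.

Before the batch, all three of you should try the same 20 grains in rotating order, logging failures by host and prior exposure. If the gap disappears on preselected grains but returns afterwards, teach grain selection.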